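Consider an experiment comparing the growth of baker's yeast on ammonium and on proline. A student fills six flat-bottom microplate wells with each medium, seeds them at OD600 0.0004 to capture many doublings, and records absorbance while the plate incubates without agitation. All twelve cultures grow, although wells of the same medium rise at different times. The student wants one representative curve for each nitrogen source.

Averaging these traces would conceal a measurement fault. Widely spaced yeast settle and form isolated microcolonies, which fall unevenly within the light path. Wells can therefore read differently even when founder counts predict close agreement. Reproducible curves require an unbroken layer of cells. Repeat the experiment with log-phase yeast at a cuvette OD600 near 0.01, using 200 µL per well. Because this density is only a guide, test values on either side in quadruplicate. Keep the lowest that yields coinciding curves and an evenly covered floor after a day.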